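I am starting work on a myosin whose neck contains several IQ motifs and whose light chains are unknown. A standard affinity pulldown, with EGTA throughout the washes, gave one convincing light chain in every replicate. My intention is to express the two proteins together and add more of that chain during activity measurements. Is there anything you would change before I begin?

Test calmodulin too, before committing to that supplement. Your washes preserve the slowest partner to leave, and can erase calmodulin even when it holds most sites on the functioning, calcium-free motor. Run matched pulldowns in 1 mM calcium and 1 mM EGTA, with controls lacking the motifs. Whatever they recover, measure gliding across roughly 0–10 µM calmodulin, and titrate your chain with and without it. An excess of your chain can reduce speed, probably by taking calmodulin's places. If you see that alongside calmodulin rescue, coexpress both but supplement assays only with saturating calmodulin.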